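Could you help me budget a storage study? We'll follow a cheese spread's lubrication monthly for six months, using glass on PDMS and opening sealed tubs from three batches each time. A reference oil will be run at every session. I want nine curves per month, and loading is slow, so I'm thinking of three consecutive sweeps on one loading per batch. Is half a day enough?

People usually worry about the rig drifting over months, but your reference oil will reveal that.

Your timetable depends on counting reruns of one portion as equivalent curves. That fails when the first run leaves the portion changed.

With spreads, later sweeps tend to give less friction, probably because broken droplets leave a film of fat. The fall varies between recipes and might vary with age too. Pooling could then mask a rise in friction during storage, or make growing fragility look like improved lubrication.

Budget for nine fresh aliquots, three per batch, and time one full cycle of cleaning, loading, resting and sweeping before booking. Skip any running-in with the sample. Build each month's Stribeck curve from first sweeps, with the standard deviation across batch means. Still record sweeps two and three, averaging each separately, because the fall in peak friction from first to third will let you follow shear stability through storage as well.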